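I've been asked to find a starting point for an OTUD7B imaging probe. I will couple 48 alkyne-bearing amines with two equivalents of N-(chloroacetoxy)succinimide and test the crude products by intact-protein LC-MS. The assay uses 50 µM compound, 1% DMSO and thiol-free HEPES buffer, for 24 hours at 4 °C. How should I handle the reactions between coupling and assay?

People usually worry about buffer thiols consuming chloroacetamides, but mine has none. More important is that, without purification, anything I use to finish the chemistry stays for the measurement, and such bystanders can make a good sample read poorly. Hydrogenase looks sluggish in crude cyanobacterial extract, probably because inhibitors or traces of oxygen come along with the enzyme.

My instinct would be to destroy the spare ester with hydroxylamine, which would introduce just such a bystander. It causes OTUD7B to lose its MS signal, probably by destabilisation, even though the close homologue OTUD7A tolerates it. I could miss every probe candidate.

So I'll plan on no quench. First I'll check this construct's absolute signal and adducts under assay conditions with DMSO, hydroxylamine alone, and quenched and unquenched amine-free mixtures. If the unquenched blank is heavily modified, I'll reduce the ester or purify. Otherwise I'll dilute the reactions directly, run reagent-only wells, reject multiple labelling and confirm candidates as pure compounds.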